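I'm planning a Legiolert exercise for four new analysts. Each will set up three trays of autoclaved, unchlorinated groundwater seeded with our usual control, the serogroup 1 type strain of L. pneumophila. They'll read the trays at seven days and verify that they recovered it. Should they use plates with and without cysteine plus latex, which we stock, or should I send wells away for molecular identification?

You might fear that native bacteria will turn wells positive, but autoclaving removes that possibility.

The subtler issue is demanding a perfect match to expected behaviour, which throws out true cases that deviate a little. Single-cell geneticists lose real deletions when they insist that every read from the affected chromosome agree. With Legionella, some environmental L. pneumophila grow weakly without cysteine and are also latex-negative, so a successful recovery can be marked as a false positive.

For that to happen, however, such a strain must be in the tray. Yours will contain only the type strain, which is well established to require cysteine and react with serogroup 1 latex. Use the supplies you have. Streak both plates, look for growth only on the one with cysteine, and agglutinate those colonies. Nothing needs sending away.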